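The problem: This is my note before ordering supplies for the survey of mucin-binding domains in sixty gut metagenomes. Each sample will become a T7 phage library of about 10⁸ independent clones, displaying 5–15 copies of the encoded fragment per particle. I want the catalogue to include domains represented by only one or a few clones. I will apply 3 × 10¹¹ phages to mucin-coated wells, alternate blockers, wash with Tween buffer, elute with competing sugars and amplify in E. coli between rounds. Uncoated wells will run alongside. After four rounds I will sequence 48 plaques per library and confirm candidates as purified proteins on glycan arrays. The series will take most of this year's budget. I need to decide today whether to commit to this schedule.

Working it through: Let me follow a single rare clone through your schedule. With 3 × 10¹¹ phages from 10⁸ clones, it enters as about 3,000 particles. If 0.1 to 1 percent are recovered, three to thirty survive, so the input is adequate, although poorly amplified clones may drop out. Individual sugar contacts are usually weak, but 5–15 copies facing dense mucin glycans should supply enough avidity. Neither looks like a reason to stop.

Could the well fill up? A square centimetre holds at most a few times 10¹⁰ particles of T7's size. If one clone in ten thousand binds, only 3 × 10⁷ binders enter round one, leaving ample room. After a few hundredfold enrichment, however, they approach that ceiling, and later rounds increasingly select binders against each other.

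That competition works against a catalogue. A threefold advantage per round in capture, elution or growth becomes about eightyfold after four rounds. Even with no such bias, a domain starting as one clone among 10,000 binding clones stays at that share, giving it about a 0.5 percent chance of appearing in 48 plaques. Those plaques reliably detect only domains above roughly 6 percent of the final pool. Uncoated wells and glycan arrays would remove false positives, but could not reveal what you had lost. You would risk spending the year confirming the same few winners across sixty samples.

Picking more plaques would barely help, whereas a few million reads from an early pool would sample that rare domain many times, once binders made up a few percent of it.

I am confident that you should not commit to this schedule. Keep the panning conditions, stop at two rounds, and deep sequence the inserts from the input and both rounds, ranking domains by enrichment over the uncoated wells. Today, order only enough for two libraries, each spiked with a known mucin binder at about 3,000 particles. Release the remaining budget when that spike is recovered clearly above background.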